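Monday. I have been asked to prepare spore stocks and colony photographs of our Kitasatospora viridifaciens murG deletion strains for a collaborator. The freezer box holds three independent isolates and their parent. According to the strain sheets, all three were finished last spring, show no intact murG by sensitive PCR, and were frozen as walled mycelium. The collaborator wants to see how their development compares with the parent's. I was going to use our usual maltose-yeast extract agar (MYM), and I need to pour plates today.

Does a murG mutant need special plates? It does while it is being made. Even with MglA available as a substitute, selection on MYM can yield no deletions, so new mutants are recovered on high-sucrose LPMA and kept there through the second crossover. If I were building these strains, that is what I would pour.

But these isolates are already established, and their genotype is confirmed. I have no deletion to recover, and an established murG mutant grows and sporulates normally on MYM. Sucrose would only complicate the job, since it induces wall-deficient cells, and long exposure can select variants that proliferate without walls.

So MYM it is. I will streak all three isolates and the parent on one batch of plates and incubate them together at 30°C. I will check for hyphae under the microscope and take the photographs at about seven days, with the same lighting throughout. Then I will harvest spores from each strain separately, freeze them in glycerol, and plate a sample of each stock to check viability and purity.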